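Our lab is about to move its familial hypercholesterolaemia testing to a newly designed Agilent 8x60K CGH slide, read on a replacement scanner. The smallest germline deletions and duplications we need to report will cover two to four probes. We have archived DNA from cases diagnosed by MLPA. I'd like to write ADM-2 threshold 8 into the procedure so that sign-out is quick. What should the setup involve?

Start from threshold 6 without Fuzzy Zero, followed by an amplitude filter, visual review and independent confirmation. Calls of your smallest size are the ones 8 tends to lose, yet extended low-level artifacts can still reach it. The loss is known from a different custom design, so expect it on yours without assuming the same size.

Set the filter to require at least two probes and an absolute mean log2 ratio greater than 0.3. One third or more of the probes must be above +0.5 for duplications or below −0.8 for deletions, with two needed when there are three. Two readers should then review whole profiles, rejected calls included.

For validation, choose about ten MLPA-diagnosed variants covering two to five probes. Analyse routine-quality arrays from the new scanner at 6 and 8, with the filter on and off. That tells you what each setting misses, though not the reason. Should the filter reject a confirmed variant, let it only rank calls for review. Write 6 into the procedure unless 8 finds every variant that 6 finds.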